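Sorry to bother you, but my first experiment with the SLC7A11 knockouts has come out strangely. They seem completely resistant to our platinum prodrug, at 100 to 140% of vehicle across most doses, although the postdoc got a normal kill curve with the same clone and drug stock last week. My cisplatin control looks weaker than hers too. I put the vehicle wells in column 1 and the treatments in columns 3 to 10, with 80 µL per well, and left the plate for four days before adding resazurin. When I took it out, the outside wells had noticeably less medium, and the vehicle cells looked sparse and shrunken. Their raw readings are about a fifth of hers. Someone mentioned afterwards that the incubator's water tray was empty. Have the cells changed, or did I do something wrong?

Your cells are probably fine. With the tray empty, evaporation most likely concentrated the medium in column 1 and damaged your vehicle cells. Dividing by those low readings makes both drugs look weak. To check, compare your raw treatment readings with the postdoc's, although you'll need a repeat for a reliable IC50.

1. Refill the tray with sterile water and let the humidity recover overnight.
2. Fill the outer wells with 200 µL PBS and use only the inner 60.
3. Match her seeding density and timing, using 150 µL per well at the same final drug concentrations.
4. Spread vehicle wells across the plate, and include cisplatin and cell-free blanks.

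If resistance persists with healthy vehicle wells, test your culture alongside hers or a fresh thaw.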